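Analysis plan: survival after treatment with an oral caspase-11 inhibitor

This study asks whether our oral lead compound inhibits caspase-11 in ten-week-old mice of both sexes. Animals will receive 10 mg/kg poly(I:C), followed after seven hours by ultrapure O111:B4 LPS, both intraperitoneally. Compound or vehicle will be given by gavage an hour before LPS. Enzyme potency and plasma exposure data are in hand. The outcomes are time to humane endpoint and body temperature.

The challenge dose will be fixed before efficacy testing. We will not select it for high *Casp11*−/− survival, because lethality at such doses can remain TLR4-dependent after priming, allowing TLR4 blockade to mimic the intended effect.

A pilot will bracket 25 mg/kg LPS in PBS in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice. This starting value reflects one colony and needs checking with our animals and lot. We will adopt the lowest dose at which *Tlr4*−/− mice reliably reach endpoints, provided *Casp11*−/− mice retain an advantage. If none qualifies, survival will not be used to assign the target.

Follow-up will last 96 hours, since mice without TLR4 may take two days to succumb. The primary analysis will be a log-rank comparison of compound and vehicle in *Tlr4*−/− mice, repeated secondarily in wild types.

We expect rescue no better than that of concurrent *Casp11*−/− controls, perhaps a quarter. Detecting 25% versus zero survival with 80% power needs roughly 25–30 mice per group, and pilot survival times will set final numbers. Protection will be interpreted alongside enzyme data, because gasdermin D inhibition could also explain it.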